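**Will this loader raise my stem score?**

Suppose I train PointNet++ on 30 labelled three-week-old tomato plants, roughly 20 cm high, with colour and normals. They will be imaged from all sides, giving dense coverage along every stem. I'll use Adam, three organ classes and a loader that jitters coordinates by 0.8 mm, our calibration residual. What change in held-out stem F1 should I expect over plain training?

**Accepted answer**

Hidden stems would be most readers' first concern, but your all-round coverage deals with that.

Consider instead how little your synthetic variants differ from their few originals. A large network can fit a small collection case by case, and variants that stay within measurement tolerance probably do nothing to break the habit.

At 0.4% of height, your loader serves up essentially the same 30 plants each epoch. Expect almost no change, and a stem score lower than these data could deliver.

Oddly, jitter that turns the plants into fuzzy blobs can be worth about 15 points. It takes 4-11% of height, which is 8-22 mm for you, and it probably works by pushing the network towards colour and normals. There isn't much evidence on how widely those figures hold, so search well past the physically plausible and see.

Rescale to height one, get the normals before adding any noise, and turn off the loader's clipping. Run σ = 0, 0.02, 0.04, 0.08 and 0.12, resampling the Gaussian offsets every time and leaving validation clouds alone. Select on stem F1 averaged across seeds, since the class average may move only a third as much, and don't discard a setting because of its preview image.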